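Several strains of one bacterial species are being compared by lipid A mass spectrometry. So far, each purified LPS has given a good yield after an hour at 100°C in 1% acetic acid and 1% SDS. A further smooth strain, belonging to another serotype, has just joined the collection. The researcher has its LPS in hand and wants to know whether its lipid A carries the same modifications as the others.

The change of serotype deserves attention, because the core, where acid frees lipid A, may differ too.

**1. Why is earlier success insufficient?**

One strain can require severalfold more acid, detergent and time than its relatives. Uncleaved LPS scarcely appears in spectra, so failure can go unnoticed. The evidence is limited, and serotype is only a warning, so test every newcomer.

**2. What should the researcher do first?**

Hydrolyze a little alongside a proven strain. Silver-stain a gel with equal treated and untreated loads and a tenfold-diluted untreated lane. A ladder fainter than that lane suggests at least roughly 90% cleavage. Otherwise, increase both reagents to 2%, then 4% if necessary, checking hourly for four hours at 100°C. Adopt the mildest conditions that eliminate the ladder.

**3. What makes an escalated result credible?**

An independent preparation, heated at 100°C in 1 M acetic acid for 1.5 to 4 hours, should give a matching spectrum. Treating an easy strain both mildly and strongly exposes artificial losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains. All conditions should be reported.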